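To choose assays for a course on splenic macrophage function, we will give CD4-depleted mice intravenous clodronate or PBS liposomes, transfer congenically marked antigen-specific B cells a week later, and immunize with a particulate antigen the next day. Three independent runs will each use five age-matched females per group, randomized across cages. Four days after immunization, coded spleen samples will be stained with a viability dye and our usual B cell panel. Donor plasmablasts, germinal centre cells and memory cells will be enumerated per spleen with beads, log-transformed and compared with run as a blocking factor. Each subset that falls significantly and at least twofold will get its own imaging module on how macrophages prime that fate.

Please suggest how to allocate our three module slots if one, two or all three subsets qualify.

The number of qualifying subsets may say little about how many fates macrophages prime. All three counts depend on how many donor cells settle in the spleen and begin dividing. Clodronate removes macrophages that capture particles, but those cells also help organize the marginal zone and retain B cells there. Because transfer comes after depletion, poorer seeding or antigen delivery could lower every subset twofold without any fate-specific instruction. Beads, coding and blocking would make that shared loss look convincingly like three findings.

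Direct poisoning of donor cells is unlikely, since free clodronate clears quickly and a week has passed. Dendritic cells are also killed, though they should have at least partly recovered, while marginal zone macrophage populations probably remain absent. PBS liposomes reasonably cover the lipid load.

CD4 depletion applies to both groups, but it removes the help that sustains germinal centres and much memory formation. At day four, those gates may hold sparse, short-lived or merely activated cells, so plasmablasts are the most believable readout. How limiting this is depends on the antigen.

Before assigning slots, express each subset as a fraction of all live donor cells from the same files, and award a fate module only where that fraction falls as well as the count. Even then, present priming as a hypothesis, since fewer divisions can also reduce differentiation. If one subset passes, give it one slot and use the others for particle capture and for B cell positioning and early expansion. If two pass, give each a slot and use the third for those shared steps. If all three counts fall with similar proportions, treat that as one probable upstream defect and teach particle capture, B cell positioning and early expansion.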